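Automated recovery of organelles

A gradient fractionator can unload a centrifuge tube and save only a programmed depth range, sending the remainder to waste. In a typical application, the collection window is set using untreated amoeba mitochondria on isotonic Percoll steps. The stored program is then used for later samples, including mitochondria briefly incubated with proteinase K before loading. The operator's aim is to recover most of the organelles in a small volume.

Reset the window for digested samples, or the instrument may discard the main band. Proteolysis can increase the buoyant density of intact mitochondria, probably by detaching light membranes derived from other organelles. In Acanthamoeba, the band moves from the 25%/35% boundary to 35%/50%. Provide a 50% bottom layer, run an undigested tube alongside, and program separate collection of both boundaries. Choose the final window from mitochondrial and contaminant markers, and verify integrity by protease protection. Repeat this calibration for each organism, since the shift may be smaller or absent elsewhere.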